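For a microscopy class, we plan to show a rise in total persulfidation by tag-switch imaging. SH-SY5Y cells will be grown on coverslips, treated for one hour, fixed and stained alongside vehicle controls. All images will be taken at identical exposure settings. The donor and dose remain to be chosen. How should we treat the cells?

Comments: Brightness differences caused by the camera are no concern, given your identical settings.

The customary donor, sulfide, needs an oxidation step, and agents that act indirectly may accomplish little in a limited time. That is probably why a half-hour pulse can leave HEK293 sites flat by proteomics. Labs' results vary, so check sulfide beside polysulfide if you change systems. However, an hour in SH-SY5Y cells, read as total tag-switch signal, is a setting where the ordinary salt gives a clear increase.

1. Dissolve Na₂S just before use.
2. Treat at 100 μM for the full hour.
3. Fix and stain treated and vehicle coverslips together.
4. Compare fluorescence per cell, and report it as total persulfidation.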